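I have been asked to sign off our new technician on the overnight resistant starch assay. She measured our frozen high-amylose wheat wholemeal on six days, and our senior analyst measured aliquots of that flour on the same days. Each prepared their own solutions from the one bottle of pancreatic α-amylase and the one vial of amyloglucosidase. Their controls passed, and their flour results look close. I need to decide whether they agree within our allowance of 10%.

Could anything besides technique separate these two sets of numbers? With wholemeal, I would worry if the analysts had used different α-amylase lots. Lots with matching labelled activity can give about twofold different readings on one flour, with hardly any sign in kit controls or purified starch. I would also want a second lot before quoting a ratio between different flours, because each flour can shift by its own amount.

But both people drew on one bottle and measured one flour. There is no lot difference between them, and I am making no claim about how wheats compare. An ordinary paired comparison will do.

I will put the results on the same dry-weight basis and calculate d = ln(technician's result / senior analyst's result) for each day. With six pairs, the 95% interval is mean(d) ± 2.571 × SD(d)/√6. Exponentiating those limits gives the interval for their ratio. If it lies within 0.90 to 1.10, I will sign her off. Otherwise, I will examine the scatter and watch her pipetting and decanting. I have no reason to order more enzyme.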